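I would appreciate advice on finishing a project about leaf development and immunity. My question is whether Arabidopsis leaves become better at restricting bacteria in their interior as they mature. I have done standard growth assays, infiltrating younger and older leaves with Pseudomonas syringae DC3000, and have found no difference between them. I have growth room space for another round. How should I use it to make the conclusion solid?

Spend that space on a second strain. More replicates of wild-type DC3000 could simply give you a more precise zero, because it can thrive equally at both ages despite a real difference in resistance. A mutant without coronatine can expose that difference by growing more in young leaves. Coronatine stimulates jasmonate signaling and weakens salicylic acid defenses after entry, which is the probable but unconfirmed explanation.

Obtain an established coronatine-deficient (cor−) strain with its wild-type parent, and designate cor− as your primary comparison in advance.

Raise plants in short days until they are five to seven weeks old. Work with adult leaves after the tenth, drawing both ages from each plant. Count a leaf as young only if more than half its area is still dividing, which a cyclin B1 reporter will show. Leaves that are just enlarging belong in between. Mature leaves should have reached final size without beginning to senesce.

Deliver each strain by syringe at OD600 0.0002 in 10 mM MgCl₂, and make sure the day-zero populations match. Forty-eight hours later, take eight samples for each age and strain, combining four discs from different leaves per sample. Plan on three independent experiments, and let a pilot tell you whether the effect needs more replication.

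For each strain, subtract mean log₁₀ CFU/cm² in mature leaves from that in young leaves and attach a confidence interval. Then test the interaction between age and strain. A positive value for cor− alongside roughly zero for wild type means that maturity brings resistance which the wild type overcomes.

Experience differs among labs, so verify the result in your conditions. Spray additional plants with water or 50 µM benzothiadiazole, a salicylic acid analogue, and look for greater PR1 induction in mature leaves at 24 hours. Even then, avoid crediting NPR1-dependent signaling alone, since npr1 mutants can retain the age difference.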